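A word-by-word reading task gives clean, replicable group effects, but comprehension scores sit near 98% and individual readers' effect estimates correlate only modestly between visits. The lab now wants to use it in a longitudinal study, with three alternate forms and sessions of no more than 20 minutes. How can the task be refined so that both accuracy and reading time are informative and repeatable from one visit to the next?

The likeliest problem is trial noise, since individual effects are differences between noisy means. Spend the 20 minutes on one strong contrast, with about 35 items per condition and few fillers, and estimate effects hierarchically from log times over the critical and spillover words.

For accuracy, ask after every sentence who did what to whom, with plausible foils, and pilot toward 80 to 85% correct. Match the three forms on piloted difficulty and effect size, counterbalance their order, and begin each visit with practice. Keep sentence length equal across forms and conditions too, since in a moving window, lengthening sentences to lower accuracy can speed reading even of unchanged words.

Check split-half reliability in your existing data first. If it is low, more trials should help. If it is high, suspect form differences or practice. Then retest about 50 people. If effects remain unstable, readers may simply differ little, so track overall speed and accuracy instead.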